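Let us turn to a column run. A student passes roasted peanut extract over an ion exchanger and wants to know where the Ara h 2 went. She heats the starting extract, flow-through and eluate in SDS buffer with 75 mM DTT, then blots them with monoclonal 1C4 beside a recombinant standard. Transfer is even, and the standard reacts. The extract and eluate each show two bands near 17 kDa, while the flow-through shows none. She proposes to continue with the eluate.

Can she trust that empty lane? Recall when an empty lane misleads us with this antibody. If natural Ara h 2 from roasted peanuts is run unreduced, 1C4 can overlook it completely, although the recombinant standard still appears. People get into that position by leaving out reductant to protect the fold, often encouraged by a good ELISA. We do not know why recognition fails.

Now look at what went into her tubes. Every sample was heated with 75 mM DTT, so she is already using the condition in which 1C4 sees the natural protein. Her starting extract confirms this on the very same membrane, which is something the recombinant standard alone could never do.

We therefore read the blot just as we normally would. The paired bands are the expected isoforms, the column bound and released them, and any Ara h 2 in the flow-through is below the detection limit. She has no reason to repeat the experiment in another buffer. She should keep the eluate, check its purity on a stained gel and move to her next step.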